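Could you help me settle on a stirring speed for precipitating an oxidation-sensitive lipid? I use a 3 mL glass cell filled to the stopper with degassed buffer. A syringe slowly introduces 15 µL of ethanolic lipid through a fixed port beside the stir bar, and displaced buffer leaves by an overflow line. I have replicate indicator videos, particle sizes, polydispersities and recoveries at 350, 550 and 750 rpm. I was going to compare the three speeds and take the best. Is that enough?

Yes, your comparison is sound. Speed alone becomes an incomplete guide when drops fall through air into a small vessel, because a few centimetres of fall can rival a doubling of rpm. Your cell is full and the port opens directly into the buffer, so you have no fall height to account for.

I would proceed as follows.

1. Use the same image region in every video, and calculate the standard deviation of normalised green intensity frame by frame.
2. Take the average of the final ten frames as fully mixed, and time the 95% approach to it from the injection.
3. Compare the mean times with the spread among repeats. Do not rank speeds that the spread leaves indistinguishable.
4. Set those times beside size, polydispersity and recovery. Pick the speed that gives the best acceptable product, even if another mixes faster.
5. Make a confirmation batch with the same bar, injection volume and injection rate.

Your existing data should be enough to make the choice.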